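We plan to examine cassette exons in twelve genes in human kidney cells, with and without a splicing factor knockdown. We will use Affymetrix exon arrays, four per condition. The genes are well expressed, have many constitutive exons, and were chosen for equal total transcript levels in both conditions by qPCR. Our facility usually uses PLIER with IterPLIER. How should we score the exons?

Correcting one estimate with another can mislead when they scale differently. IterPLIER amplifies gene changes relative to PLIER exon changes, producing false skipping in genes that rise and false inclusion in genes that fall. Genome-wide searches therefore call for RMA at both levels and a plot of index against fold change.

That bias needs an expression change to amplify, and your twelve genes have none. Use the facility's usual summaries. Subtract log gene signal from log exon signal in each array, test between conditions, and confirm hits by RT-PCR as you would for any array result.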